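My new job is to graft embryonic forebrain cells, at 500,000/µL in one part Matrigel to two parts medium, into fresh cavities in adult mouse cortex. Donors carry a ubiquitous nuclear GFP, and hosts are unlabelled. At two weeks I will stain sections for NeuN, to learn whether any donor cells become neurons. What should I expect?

That is a lot of scaffold, and building materials can hinder once they exceed their best level. In these cavities 1:2 can give less consistent grafts than 1:4, with gaps at the edge. Reports conflict, so anyone measuring fill should check it with their own lot.

To mislead me, though, that effect would have to reach my readout, and I am scoring neither area nor contact. A nucleus containing both GFP and NeuN answers my question whether its graft is large or small, snug or gapped. Embryonic forebrain is rich in young neurons and their progenitors, so I expect double-labelled cells. I'll keep the 1:2 mix and proceed.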